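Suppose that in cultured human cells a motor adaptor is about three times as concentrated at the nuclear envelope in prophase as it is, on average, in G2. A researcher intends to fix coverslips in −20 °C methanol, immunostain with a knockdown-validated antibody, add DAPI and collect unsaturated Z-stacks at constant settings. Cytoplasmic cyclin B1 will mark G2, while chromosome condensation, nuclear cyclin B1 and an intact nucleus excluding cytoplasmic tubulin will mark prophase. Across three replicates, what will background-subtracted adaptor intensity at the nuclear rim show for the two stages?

The straightforward expectation is a brighter nuclear rim in prophase, with background-subtracted intensity about three times the G2 average. A validated antibody, constant settings and unsaturated images should make fluorescence roughly proportional to the amount of adaptor present.

The comparison could be undone if cells were assigned to the wrong stage. G2 runs continuously into prophase, and mixing the two groups would pull their means together. To erase a threefold difference, however, the mixing would have to be extensive. As a rough illustration, if one cell in ten in each group belonged to the other, true values of 1 and 3 would become 1.2 and 2.8, still a 2.3-fold difference.

Even that much error is unlikely with these markers. Cyclin B1 accumulates in the cytoplasm during G2 and enters the nucleus within minutes in prophase, while DAPI provides a separate check on condensation. Tubulin exclusion removes prometaphase cells whose envelopes have broken down. Only the few cells caught in transition should be ambiguous, and because none of these criteria uses the adaptor signal, the scoring does not build in the result.

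The original expectation therefore holds. All three replicates should show a distinct prophase rim averaging roughly three times the G2 intensity, with some scatter between individual cells.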